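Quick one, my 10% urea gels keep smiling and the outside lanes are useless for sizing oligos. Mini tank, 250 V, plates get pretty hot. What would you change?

Turn the voltage down first. The centre of the gel is running hotter than the edges, so the middle lanes move faster.

1. Run at 150 to 180 V, keeping the plates warm but comfortable to touch. Skip the ice, since you need some heat for denaturation.
2. Fill the outer chamber as high as the tank allows to spread the heat, and check that the inner one isn't leaking.
3. Use fresh 1x TBE, pre-run for 20 minutes and flush the urea from the wells just before loading.
4. Load only loading buffer in the outermost wells, and put ladders on both sides of your samples.

If it still smiles, drop to 120 V. For oligos under about 40 nt, a 15% gel will also size them better.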